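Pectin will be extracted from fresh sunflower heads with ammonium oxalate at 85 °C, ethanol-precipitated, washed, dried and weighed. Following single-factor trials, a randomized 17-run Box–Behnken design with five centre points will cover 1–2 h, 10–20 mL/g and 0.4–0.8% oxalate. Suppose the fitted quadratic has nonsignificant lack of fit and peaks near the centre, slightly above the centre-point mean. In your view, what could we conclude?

I first want to know whether the oxalate could run out, since it frees sunflower pectin by removing the calcium that holds it in the wall. The design supplies 40–160 mg of ammonium oxalate per gram, or roughly 0.3–1.2 mmol. A gram of fresh head contains perhaps 0.15–0.2 g of solids, and at roughly 1–2% calcium that is 0.04–0.1 mmol. Even the leanest combination has an excess, so exhaustion should not distort the surface. A levelling of yield is reasonable, as is a balance between continued release and slow chain breakdown over one to two hours at 85 °C.

Next I wonder whether the balance is weighing salt. That gram might yield roughly 20–40 mg of pectin, against about 90 mg of oxalate supplied at the centre, and ethanol lowers the salt's solubility. Some retention could therefore inflate the absolute yield. However, the precipitate is washed, and if carryover governed the response I would expect mass to keep climbing towards high oxalate concentration and volume. An interior maximum argues against that, although the product is still properly called crude pectin.

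Then I compare the predicted gain with the noise. Five centre points give four degrees of freedom for pure error, leaving three for lack of fit, so that test is only moderately sensitive. Still, a peak near the centre lies where the design is well supported, and it should sit only slightly above the centre mean. Single-factor trials that located the ranges well would produce just this result.

I would conclude that, provided the regression and its curvature are significant, the quadratic adequately describes crude yield and identifies an optimum near 1.5 hours, 15 mL/g and 0.6% oxalate at 85 °C. The fitted peak is probably indistinguishable in practice from the centre conditions. I would confirm it with extractions at the predicted settings and adopt whichever of the two is more convenient.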